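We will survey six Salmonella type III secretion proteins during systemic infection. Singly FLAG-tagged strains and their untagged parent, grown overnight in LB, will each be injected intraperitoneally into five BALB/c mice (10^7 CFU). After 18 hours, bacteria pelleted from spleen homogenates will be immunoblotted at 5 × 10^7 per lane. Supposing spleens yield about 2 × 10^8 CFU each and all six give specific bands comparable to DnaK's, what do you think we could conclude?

The natural reading is that all six proteins are made by Salmonella during systemic infection and are present in the bacteria recovered from the spleen at 18 hours. The untagged parent controls for mouse or bacterial proteins that cross-react with the FLAG antibody, and DnaK confirms that similar amounts of bacterial material were loaded.

That reading would be undone if the bands were simply protein brought in with the inoculum, since some type III secretion proteins are well expressed in LB. The numbers make this very unlikely. Each mouse receives 10^7 bacteria and its spleen yields about 2 × 10^8, so even if every injected cell reached the spleen and survived, the population would have grown twentyfold, or a little over four doublings. Inherited protein would then average at most 5% of its starting level per cell. The real figure should be lower, because much of the inoculum is killed or lodges elsewhere, including the liver, and because secretion and degradation remove protein too. To account for the bands, a protein would have to start at twenty or more times the observed level and remain intact inside the bacteria throughout. That might explain a faint trace, but it is a poor explanation for six clear bands comparable to DnaK's.

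The straightforward conclusion therefore holds. You could report that all six tagged proteins are synthesised in the mouse and are readily detectable in splenic bacteria 18 hours after intraperitoneal infection. Because FLAG and DnaK are detected with different antibodies, similar band intensities indicate robust detection without implying equal molar amounts. The result describes expression averaged over the recovered population, and it gives a sound basis for going on to ask which of these proteins are delivered into host cells or contribute to infection.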